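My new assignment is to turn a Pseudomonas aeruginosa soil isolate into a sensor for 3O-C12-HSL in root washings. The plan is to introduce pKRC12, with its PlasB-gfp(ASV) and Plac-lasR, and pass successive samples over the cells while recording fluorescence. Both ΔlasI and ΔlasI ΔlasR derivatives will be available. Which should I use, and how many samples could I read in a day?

In PUPa3, this plasmid supplies no detectable LasR activity, and its fluorescence takes hours to fade. Here, that could mean a blind double mutant, or one sample's glow carrying into the next. Findings vary among labs, so I must check our isolate. I'll accept the double mutant only if it responds to pure signal. Standards will span about 1 nM to at least 10 µM to confirm a plateau. I'll start with ΔlasI, keeping chromosomal lasR, and let the measured return to baseline after washout set the daily sample count.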